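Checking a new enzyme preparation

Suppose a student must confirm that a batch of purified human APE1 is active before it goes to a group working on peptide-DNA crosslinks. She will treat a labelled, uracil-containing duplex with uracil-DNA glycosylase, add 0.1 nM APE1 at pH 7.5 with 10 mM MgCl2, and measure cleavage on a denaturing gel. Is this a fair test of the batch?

It is. Buffer becomes a trap when the abasic site carries a dipeptide-thiazolidine adduct. APE1 barely cuts that lesion in standard buffer, chiefly because of the high magnesium, yet incises it slowly at 0.1 mM MgCl2 and pH 6.8.

The student's glycosylase, however, leaves an ordinary AP site with nothing attached. Active APE1 at 0.1 nM cuts such sites within ten minutes in the buffer she has chosen. She should run the assay as planned, beside a no-enzyme sample, and accept the batch if it gives prompt cleavage.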